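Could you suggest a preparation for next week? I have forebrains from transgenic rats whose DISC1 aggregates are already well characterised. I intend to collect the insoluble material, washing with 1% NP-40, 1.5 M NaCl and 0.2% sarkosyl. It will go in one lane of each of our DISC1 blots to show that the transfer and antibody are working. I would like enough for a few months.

Mildly washed pellets from rodent brain contain both known aggregates and actin. That matters when the amount of a cytoskeleton-binding protein in the pellet is taken as a measure of its aggregation, since functional protein might be there too. Such a comparison needs harsher washes that remove the binding partner and keep a known aggregate.

Your lane only has to contain DISC1 that the antibody can detect. You are drawing no conclusion from its insolubility, and accompanying actin does no harm, so your planned washes suit the job.

Homogenise the tissue on ice with protease inhibitors and save a little input. Carry out the NP-40, salt and sarkosyl washes in the cold, then dissolve the pellets in denaturing sample buffer. Pool them so that every blot receives the same material. Run a short dilution series beside the input and choose a loading that gives a clear, unsaturated band at the expected size. Freeze the rest in single-use aliquots at −80 °C, and load one on each blot.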